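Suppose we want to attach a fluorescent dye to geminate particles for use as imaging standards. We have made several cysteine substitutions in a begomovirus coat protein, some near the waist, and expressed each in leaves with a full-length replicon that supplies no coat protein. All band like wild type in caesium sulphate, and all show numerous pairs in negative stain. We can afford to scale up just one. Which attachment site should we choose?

Your choice depends on which variants still build a fused capsid, and we haven't established that yet. Given full-length DNA, a protein with a ruined waist can make two closed shells that stay together, probably through shared DNA. We call these doubles. A gradient mostly senses protein relative to DNA, so they pass that test. Choose by pair count, and you may scale up a standard that falls in half.

So look at the join. Only a straight line across the full width earns the label G, for geminate. Two rounded outlines are D, singles are I, and doubtful objects are logged separately. Learn the distinction on wild type expressed and handled identically, then score the variants blind.

Work out G/(G + D + I) and G/(G + D). No geminates among n particles means less than about 3/n, with 95% confidence. Keep the sites that match wild type, and only then compare dye attachment.

This safeguard is unvalidated and rests on little mutant evidence, so check your winner's class averages against a known geminate structure before spending the budget.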